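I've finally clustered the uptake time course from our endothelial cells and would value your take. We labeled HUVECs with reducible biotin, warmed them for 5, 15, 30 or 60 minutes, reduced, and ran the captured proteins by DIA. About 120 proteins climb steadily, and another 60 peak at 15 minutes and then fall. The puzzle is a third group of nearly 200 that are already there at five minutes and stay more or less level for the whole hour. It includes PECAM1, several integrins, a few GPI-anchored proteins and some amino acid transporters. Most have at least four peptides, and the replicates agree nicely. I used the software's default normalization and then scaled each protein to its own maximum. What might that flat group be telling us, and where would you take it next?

My first suspect is surface biotin that survived reduction, though there are three plausible explanations:

1. Junctional PECAM1 and basal integrins can be hard to strip. Try three 15-minute cold washes in fresh 50 to 100 mM MesNa, pH 8.6.
2. Default normalization can flatten proteins that rise with the bulk signal. Reprocess with it off and inspect unscaled intensities, which also tests your 15-minute peak.
3. Rapid recycling could produce a real plateau by five minutes.

After reprocessing, run unlabeled, unstripped surface and stripped zero-minute controls alongside 2, 5 and 15 minutes. Similar signal without biotin means bead binding, so wash harsher. Biotin-dependent signal already at plateau at zero means incomplete stripping. A rise from a clean zero means real uptake, and a chase with a second strip would then test recycling.

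Stripping efficiency varies between labs. If your zero stays high relative to uptake, mask leftover biotin on intact cells with free streptavidin (25 to 50 µg/mL, 30 minutes, cold), washing thoroughly before lysis. Check that background falls while uptake survives, and subtract an identically processed zero peptide by peptide.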